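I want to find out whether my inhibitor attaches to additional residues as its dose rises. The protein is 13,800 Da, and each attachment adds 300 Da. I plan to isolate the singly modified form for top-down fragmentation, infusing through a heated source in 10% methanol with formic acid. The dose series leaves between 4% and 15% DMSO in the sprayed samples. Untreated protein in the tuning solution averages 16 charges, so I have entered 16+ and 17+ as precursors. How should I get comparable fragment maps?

Choose the precursors at your actual DMSO levels first. Despite its low volatility, moderate DMSO can reduce the charge of acid-unfolded protein, by roughly two or three charges near 15%. Your present precursors could fade as the dose rises, and missing fragments would then confuse the site assignments.

1. Estimate the destination. At 10–15% DMSO, 16 × 0.85–0.9 gives an average near 14. This rule has a narrow basis in small heme proteins, and other labs' findings are mixed, so test it on yours.

2. Record complete envelopes of controls in the exact sample solvents, using the final source settings.

3. If possible, bring every sample to 15% DMSO. Otherwise, map the range by merging a constant protein flow with DMSO and diluent streams, varying their ratio at fixed total flow. About forty one-second steps can suffice. Correct for dilution and transit delay, and flush between runs because DMSO lingers.

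4. At each relevant level, calculate average charge as Σ(zI)/ΣI, where I is the intensity of charge z. Find the adjacent states with the greatest summed intensity. Confirm that they contain the tallest peak and that a one-charge shift in either direction does not improve the sum.

5. Check in a treated sample that the modified form follows this pattern. Calculate its isolation centres as M/z + 1.007, with M = 14,100. The 13+, 14+ and 15+ ions fall at 1085.6, 1008.1 and 941.0.

6. Rerun the DMSO-free control to look for carryover.

Now optimise fragmentation on a charge state that is strong at every dose, and keep it fixed, since precursor charge affects which bonds break. Locate the attachment from fragments that do and do not carry the extra 300 Da. Accept a new site only where fragments bracket it, and examine any doubly modified protein separately.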